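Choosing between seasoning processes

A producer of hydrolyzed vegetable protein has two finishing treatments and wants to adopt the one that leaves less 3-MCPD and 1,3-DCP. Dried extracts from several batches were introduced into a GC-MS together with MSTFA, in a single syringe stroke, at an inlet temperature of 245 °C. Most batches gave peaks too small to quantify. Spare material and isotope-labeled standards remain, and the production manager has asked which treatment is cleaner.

Peaks in this analysis arise from a brief reaction inside the liner, followed by transfer of the products to the column. Because MSTFA boils at about 130 °C, a 245 °C inlet probably clears it away with much of the alcohol unreacted. Unquantifiable peaks therefore do not show that the treatments are equivalent. Recover the sensitivity before comparing them.

First, reduce the inlet to 100 °C. Set the splitless time to 60 seconds, the helium flow to 1.5 mL/min and the oven to 60 °C. Inject 1 µL each of MSTFA and dry extract, separated by 0.2 µL of air, using a deactivated retention gap and a keeper such as propylene carbonate.

Second, measure how much signal is missing. Incubate standard with an equal volume of MSTFA under an unpierced septum for 60 minutes at 70 °C. Apparent yield equals area per amount injected for the co-injection, divided by the same quantity for this reference. Ratios to labeled standards would hide the shortfall.

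Third, explore warmer and cooler settings with about four replicates apiece, favoring the yield and precision of the limiting compound. Too little heat gives poor reaction and erratic transfer. The best fixed setting typically delivers somewhat under half the reference response. Where the hardware allows, heat from 60 to 250 °C at 2 °C/s during a 120-second splitless period. This can bring 3-MCPD to around half and 1,3-DCP well beyond that. Findings vary among laboratories and the explanation is unproven, so verify the gain on your instrument.

Finally, extract the batches again, adding a labeled analogue of each analyte beforehand, and run calibrants the same way. Confirm the reporting limit with spiked seasoning, and check for carryover with blanks after high standards. Should complete conversion be necessary, react the extracts in vials at about 70 °C for 45 minutes or longer. Then compare the treatments' mean concentrations against the variation between batches.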